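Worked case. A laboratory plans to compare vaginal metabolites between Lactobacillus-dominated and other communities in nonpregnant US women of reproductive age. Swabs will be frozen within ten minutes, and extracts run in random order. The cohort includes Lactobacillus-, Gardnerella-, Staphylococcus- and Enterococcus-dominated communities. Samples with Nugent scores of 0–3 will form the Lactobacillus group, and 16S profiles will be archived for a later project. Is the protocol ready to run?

Metabolite decay, the obvious concern, is addressed by prompt freezing. The weaker step is the use of a score as a substitute for identity. A score devised to separate a few familiar states must still put unfamiliar ones somewhere, and it may put them alongside something quite different. Its rules alone are no assurance of where they will land.

The laboratory is relying on communities without many lactobacilli to earn at least four points. Those dominated by cocci would then fall safely outside the low group. In practice many will enter it, so that their metabolites are credited to Lactobacillus and the contrast between groups may be blurred.

Staphylococcus- and Enterococcus-dominated communities most often score 0–3, one category below the arithmetic. This is an observed pattern with no established cause. A low Lactobacillus read fraction need not raise the score, and a low score does not prove Lactobacillus dominance. Adding a pH criterion would not fully separate them, since roughly two in five of these samples are at 4.5 or below.

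The protocol therefore needs revision. Analyse the 16S profiles now, assign each to its most similar fixed reference centroid, and define the Lactobacillus group from those assignments. Keep subtypes IV-C2 and IV-C4 separate. Tabulate blinded Nugent scores within every subtype, and use that table for any later prediction from one method to the other.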